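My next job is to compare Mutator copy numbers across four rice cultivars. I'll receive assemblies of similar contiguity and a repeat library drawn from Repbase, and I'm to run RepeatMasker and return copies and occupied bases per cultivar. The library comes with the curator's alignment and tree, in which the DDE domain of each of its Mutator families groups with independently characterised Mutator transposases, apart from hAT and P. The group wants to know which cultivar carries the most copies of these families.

Every hit will inherit its library entry's classification, so the totals depend on what supports those names. That goes wrong in zebrafish, where Repbase's supposedly autonomous Mutator entries don't match Mutator transposases. With families like those, I'd have to examine the catalytic domain before counting and set unsupported hits aside as unconfirmed.

Here the curator's tree already supplies that evidence for every family I'm counting. Their domains fall with independent Mutator references, with other superfamilies included for comparison. I can count directly from the labels.

First, I'll run RepeatMasker on all four assemblies with identical settings and record the software and library versions. I'll use the whole library, so that other repeats can match their own entries.

Second, I'll resolve overlapping annotations so that one stretch of DNA isn't credited to two related families, and then select the rows classified as Mutator.

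Third, I'll join fragments belonging to the same insertion, using RepeatMasker's fragment IDs together with strand and consensus coordinates. An element interrupted by a later insertion should count once. The same joining rule and minimum length will apply to every cultivar.

Fourth, I'll count the resulting copies per family and sum them per assembly. Individual copies needn't retain a transposase, since a deleted copy still belongs to its verified family.

Fifth, I'll total the bases covered by those annotations, counting each position once and leaving out any unrelated elements nested inside them. Dividing by the ungapped assembly length and multiplying by 100 will give the percentage occupied.

Finally, I'll make a table of families by cultivar, so the group can see whether a difference comes from one family or several. I'll cite the curator's alignment and tree in the methods, report the totals as Mutator, and rank the four cultivars by copy number.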